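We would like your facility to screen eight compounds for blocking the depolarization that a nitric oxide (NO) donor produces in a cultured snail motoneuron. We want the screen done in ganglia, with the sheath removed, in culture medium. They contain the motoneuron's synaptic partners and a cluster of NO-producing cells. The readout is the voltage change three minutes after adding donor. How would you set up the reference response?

Drug access would be most people's first question, but removing the sheath takes away the main barrier. We would look harder at the stimulus, since your sample also generates it. When a system is already loaded with something, a further helping changes little. Purified binding proteins, for instance, can seem indifferent to their true ligand, probably because they still hold some from the cells that produced them.

In your ganglia, that cluster could keep the motoneuron loaded with NO. The reference response would approach zero, leaving nothing to block, and good compounds would be missed.

Native NO can saturate this response, so we would test that before suspecting inhibitory partners. We would suppress NO synthase with 1 mM L-NAME and 100 µM 7-nitroindazole for one to two hours, then apply your culture dose, which needs no enzyme. Ganglia incubated in vehicle would provide the comparison. If the depolarization recovers, we would use it as the reference and pretreat every screening preparation identically.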